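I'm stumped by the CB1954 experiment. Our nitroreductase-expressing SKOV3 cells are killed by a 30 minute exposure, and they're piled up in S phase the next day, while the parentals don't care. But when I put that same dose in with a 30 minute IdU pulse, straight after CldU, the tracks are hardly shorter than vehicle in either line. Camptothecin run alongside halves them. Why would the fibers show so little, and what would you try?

Most likely you're looking too early. Nitroreductase converts CB1954 to a hydroxylamine that needs further activation before it crosslinks DNA, so much of the damage probably forms after your IdU pulse ends. Camptothecin acts within minutes, and it shows that your assay works.

Crosslinks are also lethal at densities too low for most forks to meet one in 30 minutes. Even forks that do can traverse the lesion or reprime beyond it, leaving nearly normal tracks.

I'd label both lines with CldU first for an undamaged baseline, wash, treat for 30 minutes, wash again, and wait in drug-free medium before an equally long IdU pulse. The best gap for CB1954 is uncertain, so try 0, 1 and 3 hours and take the shortest that separates the lines. Extend to 8 hours if needed, though longer waits may mix slowing with fork collapse. The colors needn't touch or share a fork, so measure them separately and divide median IdU length by median CldU length. Vehicle with the same gap should stay near 1.

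In parallel dishes, give both pulses back to back after the wait and score sister fork asymmetry and CldU-only tracks, since these reveal occasional stalling that medians hide. Run EdU flow cytometry with γH2AX alongside to find when synthesis falls.

Shortening that appears later means it was timing. If lengths stay normal, try three to five times the dose to test for sparse lesions, and S1 nuclease to reveal repriming gaps. Falling EdU with normal forks would point to checkpoint suppression of origin firing. If fibers remain uninformative, a modified alkaline comet assay will measure the crosslinks directly.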